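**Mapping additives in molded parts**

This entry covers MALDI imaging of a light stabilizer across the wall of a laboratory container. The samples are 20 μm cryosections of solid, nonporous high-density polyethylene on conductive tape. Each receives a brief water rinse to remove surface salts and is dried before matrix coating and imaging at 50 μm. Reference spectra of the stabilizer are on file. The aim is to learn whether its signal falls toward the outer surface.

Liquid evaporating from wetted pores exerts a capillary pressure of about 2γ/r, where γ is surface tension and r is pore radius. This probably explains why fragile, unfixed tissues crack after rinsing, and why supercritical CO₂ drying protects them. Solid polyethylene has no liquid-filled pore network, so ordinary drying is appropriate.

1. Rinse briefly with ultrapure water. Avoid organic solvents, because they may move the additive.
2. Dry under gentle nitrogen or in a desiccator. The water sits on the surface and leaves without stressing the interior. Critical point drying offers no benefit and could extract the stabilizer.
3. Photograph the section and confirm that it lies flat, because folds and knife marks can alter the signal.
4. Sublime an even layer of matrix so that coating differences do not resemble a concentration gradient.
5. Acquire across the whole wall, including a stabilizer standard nearby to confirm the peak position.
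6. Plot intensity against depth for several sections, since a real gradient should recur in independent cuts.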